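Whenever success takes several steps, evidence of the first will make things look better than they are. In fruit flies, cones of actin travel along bundles of developing sperm to separate them. In some mutants the cones move normally, yet often fail to wrap each sperm in its own membrane. Watch only the movement, and you miss the failures.

Or take the P2X7 receptor, which can open a large pore in cell membranes. People often infer that pore from entry of a small dye, ethidium. But some cells admit ethidium, by an unknown route, while excluding a bigger dye. Both observations are real, and both stop short of the claim.

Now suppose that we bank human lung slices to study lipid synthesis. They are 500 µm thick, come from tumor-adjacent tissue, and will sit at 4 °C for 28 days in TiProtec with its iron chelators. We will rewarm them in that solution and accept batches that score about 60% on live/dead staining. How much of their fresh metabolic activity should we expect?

We're being asked to forecast work from mere intactness, and a cell can stay sealed while its machinery slows. The live stain is our moving cone, or our small dye. Metabolism is the wrapped sperm, or the full pore. So a forecast of 60% risks being too generous, and we might mistake a storage injury for naturally slow lipid synthesis.

No analogy gives you the size of the gap. You have to know that these slices keep only about a tenth of their fresh Alamar Blue activity, whereas slices stored without chelators keep about half and stain much the same. Iron depletion may be responsible. For this bank, leave out both deferoxamine and LK 614. Confirm the choice within donors at day 28, after three hours at 37 °C, by measuring Alamar Blue activity and lipid synthesis itself.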